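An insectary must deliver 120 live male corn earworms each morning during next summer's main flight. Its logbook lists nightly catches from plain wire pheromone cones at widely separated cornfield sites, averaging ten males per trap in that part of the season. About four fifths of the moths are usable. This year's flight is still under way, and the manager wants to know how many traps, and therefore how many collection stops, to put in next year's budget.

Direct division gives 120 / (10 × 0.8) = 15 traps. This treats catch per trap as fixed, although it depends on how readily males find the trap. They appear to use brightness contrast together with pheromone, which puts gray wire at a disadvantage.

Write the expected catch as

C = A × P × E,

where A is moth activity in a block that night, P is the effect of position, and E is the trap's efficiency with a given lure.

First, raise E. Wrap cones and collectors separately in white cheesecloth of uniform weave and layering. Leave entrances and funnels open, center the lures, keep foliage clear, and renew darkened cloth.

Second, remove A. Set wrapped and bare traps with identical lures in replicated blocks, and divide each count by its block's nightly total. Activity multiplies both numerator and denominator, so it cancels. A block with no moths supplies no share.

Third, balance P by rotating the traps nightly through every position.

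Fourth, estimate the gain as

g ≈ mean wrapped share / mean bare share.

Check this against the ratio of raw totals, since sparse catches and strong position effects can distort shares. The gain must be measured locally because it ranges from modest to severalfold without a known explanation.

Fifth, measure the usable fraction s in wrapped traps. For a daily demand D and a bare-trap mean m, the required number is

n = D / (m × g × s), rounded up.

If g were 1.5 and s remained 0.8, ten traps would meet average demand, saving five stops. Simply assuming a gain of five would suggest three traps, which would deliver only 36 usable males if the true gain were 1.5.

Finally, confirm the yield at the separated sites, because ratios between neighbors may not hold for lone traps. Add spare capacity for poor nights and a weaker flight next year.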